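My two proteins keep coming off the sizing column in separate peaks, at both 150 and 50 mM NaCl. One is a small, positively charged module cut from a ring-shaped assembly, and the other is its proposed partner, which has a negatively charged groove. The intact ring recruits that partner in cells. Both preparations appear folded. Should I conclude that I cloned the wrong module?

Separate peaks can arise when salt screens a weak electrostatic contact and the column dilutes the partners. Even 10 mM NaCl can be too much, so keep your construct for now.

Repeat the experiment with dialysis, mixing and elution all in 20 mM HEPES, pH 7.2, containing only 5 mM NaCl, provided both proteins stay soluble. Unbound module may stick to the column, which is tolerable but proves nothing. Look for shared fractions on gels, compared with single-protein runs.

Check for column artifacts by native mass spectrometry in 5 mM ammonium acetate. Since these concentrations are only provisional, test 10 and 20 mM NaCl afterward.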